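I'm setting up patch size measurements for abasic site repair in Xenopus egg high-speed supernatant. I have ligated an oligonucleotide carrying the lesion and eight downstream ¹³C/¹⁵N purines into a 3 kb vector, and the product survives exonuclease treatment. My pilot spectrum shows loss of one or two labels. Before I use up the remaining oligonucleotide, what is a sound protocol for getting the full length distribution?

Add a supercoiling step before you scale up. Your ligated vector is relaxed, and egg extract makes very few patches longer than 2 nt on such DNA. With negative supercoils, expect longer patches to become common, perhaps the majority. The extract's topoisomerases will not make the two substrates equivalent.

1. Prepare several downstream sequences, because lower GC content can reveal long patches even without supercoils.
2. Put heavy nucleotides on the 5′ flank in separate constructs. Most products in this extract lose one or two upstream nucleotides, so your design would overcount single-nucleotide repair. Keep the label in the DNA, where endogenous dNTPs cannot dilute it.
3. After ligation and exonuclease cleanup, give half of each preparation DNA gyrase and ATP for about three hours at 37°C. Mock-treat the other half. Phenol-extract and precipitate both.
4. Verify supercoiling on a gel with chloroquine or no intercalator. Ethidium separates the two closed forms poorly.
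5. Run the pair together, beginning around 150 nM plasmid and 1.5 µg/µl extract protein. Keep the abasic site intact, since cutting it first shifts repair toward 1 nt. Take a time course to confirm completion, usually about an hour, and include a second extract concentration.
6. Excise the labeled fragment and collect negative-ion electrospray spectra. Calculate mass = charge × (m/z + 1.008). Starting from the mass of the corrected fragment with all labels retained, each purine replaced subtracts about 15 Da.
7. Divide each product's peak height by the total for all repair products. Molecules that have lost all eight labels give only a minimum length.
8. Report every distribution alongside its topology, sequence and extract concentration.

This rests on a small evidence base, which makes your mock-treated half an essential check. The mechanism is unsettled, and so is whether supercoiled plasmid better represents chromatin.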